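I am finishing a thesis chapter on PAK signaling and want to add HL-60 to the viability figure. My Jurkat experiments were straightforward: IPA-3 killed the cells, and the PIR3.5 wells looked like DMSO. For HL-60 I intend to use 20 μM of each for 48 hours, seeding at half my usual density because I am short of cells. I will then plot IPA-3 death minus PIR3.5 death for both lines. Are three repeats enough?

Repeats will not rescue that plot, because your HL-60 value may well be negative. Under those conditions PIR3.5 can wipe out most of an HL-60 culture while IPA-3 kills only a minority. Your Jurkat result validates the control for Jurkat alone.

Since this behavior has not been widely confirmed, check your own stock first. Run DMSO and 5, 10 and 20 μM of each isomer for the full 48 hours. If PIR3.5 is clearly toxic, plot the arms separately and draw no conclusion from it about IPA-3's mechanism.

Order an unrelated PAK inhibitor now and arrange a knockdown. Your claim needs one of them to reproduce the death with a similar loss of phospho-PAK2 Ser141. Blot inhibitor samples at two hours, with total PAK2 alongside.

Also wait until you can match the densities, including in the pilot, as fewer cells may each accumulate more IPA-3. Even then, compare the lines by running unstained cells on the cytometer after an hour (excitation 405 nm, emission 450 nm). Treated minus untreated mean signal, divided by cubed cell diameter, estimates relative internal concentration.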